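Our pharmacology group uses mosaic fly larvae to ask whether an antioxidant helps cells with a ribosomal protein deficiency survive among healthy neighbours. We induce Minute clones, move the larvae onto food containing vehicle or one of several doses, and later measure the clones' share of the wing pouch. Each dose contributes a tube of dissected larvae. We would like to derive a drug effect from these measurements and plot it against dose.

Start with what goes into each tube's average.

1. Coverage is loser area divided by pouch area. It reflects clone induction, growth and death together.

2. It also depends on sex. Minute cells occupy substantially less of the pouch in males. Neutral clones lack this difference, and moving hs-FLP to an autosome does not remove it, so unequal induction is an unlikely cause.

3. A tube with male fraction p has the expected coverage F − pG, where F is the female mean and G is the female mean minus the male mean.

4. Suppose the drug adds an amount D in both sexes. If the treated and vehicle tubes have male fractions p₁ and p₀, their difference is D + (p₀ − p₁)G. An inactive drug therefore appears protective whenever its tube holds a smaller share of males. With one quarter males in the treated tube and three quarters in the vehicle tube, the error is half the entire sex gap.

5. Remove that term by sexing larvae before dissection. At each dose, subtract the mean of vehicle larvae of the same sex and heat-shock batch, since batches also vary. Average these differences across batches and plot a separate curve for each sex you use. This also avoids assuming that both sexes respond equally.

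6. Measure survival separately. In full-depth stacks that include basal dying cells, divide apoptotic losers by all losers within 8 µm of winners. Do the same for clone centres. Border death shows no detectable sex difference.

7. Compare the curves. Higher coverage with unchanged border death suggests altered growth, whereas a drug that inhibits apoptosis may lower border death without raising coverage.

The sex gap is documented by only one laboratory, and its mechanism is unknown. Measure G on your own food using brothers and sisters from one vehicle vial.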